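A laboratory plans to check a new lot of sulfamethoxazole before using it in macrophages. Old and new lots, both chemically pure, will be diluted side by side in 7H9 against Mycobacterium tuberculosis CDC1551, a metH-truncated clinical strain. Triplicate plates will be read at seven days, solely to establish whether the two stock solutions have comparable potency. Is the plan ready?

The assay omits features of the host, and such omissions can mask effects, as when a mutant protein looks stable in buffer but fragile under cell-like crowding. Indeed, vitamin B12, which macrophages appear to provide and 7H9 lacks, represses this strain's remaining methionine synthase, MetE. Folate becomes trapped and sulfonamide susceptibility rises, so broth may well understate intracellular potency.

The question, though, concerns two preparations of one molecule. B12 changes the bacterium's sensitivity to both equally, and an understrength stock would look weaker in either medium. Proceed in ordinary 7H9, and accept the new lot if the inhibitory concentrations agree within the laboratory's usual tolerance.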